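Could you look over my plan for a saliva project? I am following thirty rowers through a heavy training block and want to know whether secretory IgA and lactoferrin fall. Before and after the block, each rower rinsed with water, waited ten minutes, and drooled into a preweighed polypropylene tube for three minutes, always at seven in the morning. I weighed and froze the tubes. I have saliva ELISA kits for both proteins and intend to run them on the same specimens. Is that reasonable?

Yes, run both kits on the same specimens. I would hesitate if the saliva had been collected on swabs or cotton rolls, because an absorbent can hold back one protein and release another. You would then need to check each protein against saliva that had bypassed the material. Your rowers drooled directly into tubes, so that check has nothing to test.

Thaw the specimens, mix them, and centrifuge as the kits direct. Dilute the supernatant separately for each assay and run duplicates, keeping each rower's two visits on one plate. Read concentrations from the standard curves and multiply by the dilution factors.

Next, calculate flow rate as saliva volume divided by three minutes, taking one gram as about one millilitre. Multiply concentration by flow rate to obtain secretion rate. Report both measures, since a dehydrated rower may produce less saliva at a higher concentration.

Finally, calculate each rower's change for each protein and use a paired analysis, on a log scale if needed. Give the average change with its confidence interval.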